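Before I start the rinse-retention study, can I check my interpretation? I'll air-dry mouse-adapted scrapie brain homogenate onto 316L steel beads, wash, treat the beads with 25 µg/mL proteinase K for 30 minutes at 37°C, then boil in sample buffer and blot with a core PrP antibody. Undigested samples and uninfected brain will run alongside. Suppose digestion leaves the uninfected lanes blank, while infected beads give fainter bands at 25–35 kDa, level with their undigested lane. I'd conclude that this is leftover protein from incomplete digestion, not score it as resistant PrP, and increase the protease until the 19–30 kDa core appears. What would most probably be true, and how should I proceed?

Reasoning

The usual expectation is that proteinase K removes the exposed N-terminus of scrapie PrP and shifts the bands down, so unshifted bands suggest a weak digest. But the uninfected lanes would be blank after the same treatment. Provided their undigested partners show PrP, the enzyme is active and can clear normal PrP from these beads. Those blanks also argue against antibody cross-reaction with proteinase K, which runs near 29 kDa.

Could the infected sample simply overwhelm the enzyme? It contains more PrP, but total brain protein should be similar, and washing leaves little of it. An ordinary partial digest should also yield some truncated core, since the tail is the easiest part to cut. Fainter bands with no shift fit that poorly.

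That brings me to the steel and the drying, which do more than hold the sample. The N-terminal region of PrP binds metals and can adsorb to surfaces, and drying packs aggregates into a tight film. Either could shield the normal cleavage sites. Boiling in sample buffer would then release full-length molecules that had survived digestion. More protease might strip or destroy this material without ever producing a clean core, making contaminated beads look clear.

I therefore think the bands most probably represent disease-associated PrP protected in its dried, bound state. I am moderately confident of that, though less sure of the mechanism, and the blot alone cannot establish infectivity.

I would keep the present dose and provisionally score the bands as retained, protease-resistant PrP, without requiring a size shift. Before the rinse study, I would run one check, digesting a comparable amount of the same infected homogenate in suspension alongside the beads. A normal 19–30 kDa core in suspension, with unshifted bands from steel, would support protection by drying or binding. Only if the suspension also fails to shift would I revisit the digestion conditions.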